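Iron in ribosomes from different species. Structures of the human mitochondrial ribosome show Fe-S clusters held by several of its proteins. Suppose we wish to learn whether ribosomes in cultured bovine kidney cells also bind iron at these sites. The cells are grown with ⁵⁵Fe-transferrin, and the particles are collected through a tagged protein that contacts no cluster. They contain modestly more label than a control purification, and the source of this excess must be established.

The appropriate test removes the binding sites. Knock down ligating proteins for every cluster, establish that lysate radioactivity per milligram is unchanged, and ask whether recovered counts, divided by input protein, decline toward the control. Monitor particle assembly by immunoblot. Disabling the scaffold ISCU2 seems more direct, but it drives mitochondrial iron accumulation, and the resulting contamination can outweigh the lost clusters. Genuine Fe-S particles may thus yield more counts. Because findings vary among laboratories, measure lysate iron and control-resin binding under ISCU2 depletion before trusting that approach.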